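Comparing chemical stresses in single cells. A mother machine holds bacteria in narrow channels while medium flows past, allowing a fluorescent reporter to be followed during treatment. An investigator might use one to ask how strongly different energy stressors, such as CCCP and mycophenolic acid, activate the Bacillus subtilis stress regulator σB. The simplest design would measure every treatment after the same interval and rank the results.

These two drugs work on different timescales. In YtvA-deleted B. subtilis in this device, 40 µM CCCP gives a transient signal that is half-maximal within 30 minutes. Mycophenolic acid at 60 µg/ml takes about three hours to reach half-maximum and stays high. A shared early reading therefore understates it badly.

Run a pilot with solvent controls, timed from drug arrival as measured with dye. Image every 10 minutes for at least 10 hours, and repeat this whenever conditions change. Score CCCP at its early peak and mycophenolic acid on its measured plateau.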